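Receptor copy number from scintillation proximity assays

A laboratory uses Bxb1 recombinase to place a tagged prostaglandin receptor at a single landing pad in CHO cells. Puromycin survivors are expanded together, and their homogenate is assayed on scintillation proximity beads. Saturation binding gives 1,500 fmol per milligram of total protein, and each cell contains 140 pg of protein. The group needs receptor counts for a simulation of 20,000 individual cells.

A bulk binding signal fixes the average receptor number and says nothing about how receptors are shared among cells. A common landing pad does not supply that information, and surviving puromycin demonstrates only resistance. Some receptors express evenly in uncloned pools, while others range from undetectable to very abundant. Evidence on how often this happens is thin, so regard the shape as unknown until you have looked.

1. Convert the binding result with M = 0.602 × Bmax × P, using fmol/mg and picograms per cell. Here M is about 126,000.

2. Stain the compartment that the radioligand reaches. For a homogenate, use permeabilised cells to capture total receptor. Surface binding would call for chilled live cells and an extracellular tag.

3. Image the pool beside parental CHO cells, which define the detection threshold. Identify cells by their nuclei, because outlining them by receptor fluorescence discards the negatives.

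4. Subtract background, rescale the intensities to average M and draw 20,000 values with replacement. Alternatively, set the negative fraction f near zero and give the remainder a mean m = M/(1 − f). If they look lognormal with coefficient of variation c, use σ² = ln(1 + c²) and μ = ln(m) − σ²/2.

5. If images are unavailable, keep M constant and test f = 0, 0.25 and 0.5 with c between 0.35 and 1.5. These are trial values. Also give negatives a small count, since receptor below detection may signal. A conclusion that changes across these runs requires measurement.

6. Confirm that the simulated mean, negative fraction and upper tail match the data. Where possible, co-stain a signalling marker and compare positive and negative cells in each well.

Defaulting to a narrow curve can be costly. If half this pool were negative, it would double the number of expressing cells and halve their true load of roughly 250,000 receptors.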